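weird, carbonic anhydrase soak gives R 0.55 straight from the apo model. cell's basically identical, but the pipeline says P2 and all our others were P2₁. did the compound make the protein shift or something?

Almost certainly the pipeline just missed the screw axis. An R of 0.55 is essentially random, and a compound is very unlikely to move carbonic anhydrase that much while leaving the cell unchanged. P2 and P2₁ differ only in the absence of odd 0k0 reflections, which are easily missed if b lay near the spindle.

Reprocess with P2₁ forced, or run the unmerged data through POINTLESS with an apo data set as the reference and then rescale. Copy over the apo free R flags, and run rigid-body refinement at about 3.5 Å followed by restrained refinement. R should quickly fall below about 0.30, which settles it.

If it stays high, check the indexing. In the usual CA II cell, a and b are both close to 42 Å and there is a second, similar choice of c, so matching cell dimensions can hide a different setting. Failing that, run Phaser with the apo model, stripped of waters, in both space groups. That takes minutes and will also catch an origin mismatch or real repacking.

Once R drops, look for your compound in the difference map, starting at the zinc. For the remaining soaks, give the pipeline the space group and a reference MTZ, and let DIMPLE handle the refinement.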